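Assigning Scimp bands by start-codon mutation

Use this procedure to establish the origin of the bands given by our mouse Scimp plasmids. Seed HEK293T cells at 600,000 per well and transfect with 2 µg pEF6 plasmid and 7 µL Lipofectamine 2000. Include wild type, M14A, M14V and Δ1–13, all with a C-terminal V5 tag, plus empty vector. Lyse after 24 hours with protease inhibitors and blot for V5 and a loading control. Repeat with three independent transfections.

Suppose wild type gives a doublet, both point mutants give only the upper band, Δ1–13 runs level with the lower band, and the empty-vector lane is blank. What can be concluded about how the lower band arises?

Ribosomes can bypass a first AUG and initiate at a later one, and a C-terminal tag reveals both products. Replacing the later methionine abolishes only the shorter protein, while Δ1–13 provides a size marker for it.

The lower band is therefore Scimp translated from Met14, lacking the first 13 residues, and the upper band is the full-length protein. The blank empty-vector lane shows that both come from the plasmid. Proteolysis is a poor alternative, because cleavage would have to occur at almost exactly this position and be blocked by both alanine and valine. Loss of the start codon explains every lane directly. Record the lower band as an alternative translation initiation product.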